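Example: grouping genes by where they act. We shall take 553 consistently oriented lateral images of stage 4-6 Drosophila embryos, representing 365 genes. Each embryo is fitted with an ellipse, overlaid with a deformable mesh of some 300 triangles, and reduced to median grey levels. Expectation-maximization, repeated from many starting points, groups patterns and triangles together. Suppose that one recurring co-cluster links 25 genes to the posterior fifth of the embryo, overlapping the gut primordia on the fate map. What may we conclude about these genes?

We may conclude that these 25 genes share a posterior expression domain at stages 4-6, which makes them good candidates for roles in posterior patterning or gut development.

The co-cluster means that their images have similar staining over the same set of triangles, and its recurrence from many starting points argues against an accident of initialisation. Could the arbitrary choice of 300 triangles have created the domain? That would be a risk for a feature only one or two triangles wide. A fifth of the embryo covers several dozen, roughly 40 to 60, so the mesh resolves it comfortably. A finer mesh would sharpen its edge and might reveal subdivisions, but would not move the staining away from the posterior.

The overlap with the fate map points to the hindgut and posterior midgut primordia. Shared location does not itself establish a common regulator or function, but it gives us a sound basis for annotating the genes as a posterior co-expression group and selecting them for functional tests.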